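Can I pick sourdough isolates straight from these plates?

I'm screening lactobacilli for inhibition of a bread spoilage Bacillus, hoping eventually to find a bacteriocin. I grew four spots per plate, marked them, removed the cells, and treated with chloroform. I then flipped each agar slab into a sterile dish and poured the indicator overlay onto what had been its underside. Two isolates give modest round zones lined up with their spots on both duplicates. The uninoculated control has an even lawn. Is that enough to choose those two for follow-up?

Yes, choose those two and score the plates in the normal way.

There is a version of this experiment in which I would hesitate. If you pour directly onto the face where the producers grew, a peptide that diffuses poorly may still be sitting there. The molten agar can apparently spread it into streaks and scattered patches, even over an inactive isolate. Candidates from such a plate need individual retesting before anyone gets credit.

You flipped the slab, however. Anything left on the growth surface was underneath, against the dish, when you poured. Whatever reached your indicator had to diffuse through the thickness of the agar, so the circles mark the isolates directly below them.

Here is how I would finish the screen.

1. Check that the lawn is healthy between the zones, as it is on your control, and that the slabs are of similar thickness.
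2. Match each zone to the spot beneath its center. Remember that flipping mirrors the layout, so check your labels carefully.
3. Measure each zone across two perpendicular directions and average the readings. Record the size of the original growth spot too, since more growth can mean more inhibitor.
4. Compare the duplicates and list both isolates as reproducibly inhibitory. List the others as showing no inhibition under these conditions, since this format only detects substances that cross the slab.
5. Save stocks of the two positives and investigate what they release. Lactobacilli make acid, which readily produces zones like yours. Compare neutralized, cell-free culture fluid with a matching medium control, use catalase to check for peroxide, and see whether protease treatment removes any remaining activity.

You can keep using four spots per plate as long as the zones stay separate, and you have no need to vary the pouring direction. Just wait for the follow-up tests before calling either inhibitor a bacteriocin, because a zone's shape does not reveal its chemistry.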